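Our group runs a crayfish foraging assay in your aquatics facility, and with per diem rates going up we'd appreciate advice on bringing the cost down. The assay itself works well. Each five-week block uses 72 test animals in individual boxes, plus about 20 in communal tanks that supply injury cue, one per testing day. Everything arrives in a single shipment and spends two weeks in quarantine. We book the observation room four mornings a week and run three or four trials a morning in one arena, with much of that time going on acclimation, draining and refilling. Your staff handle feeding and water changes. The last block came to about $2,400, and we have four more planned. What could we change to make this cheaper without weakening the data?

Run several arenas at once, because you're mostly housing animals that are waiting their turn.

1. Set up four identical, screened arenas under one camera. Twelve trials a morning finishes testing in six mornings instead of 20, with acclimation unchanged. Balance treatments across arenas.
2. Order fewer donors. Northern crayfish cut-site rinse can keep for about a month at minus 20°C, so pool three donors (100 mL each), which also evens out cue strength. Freeze daily aliquots immediately and dilute tenfold after thawing. This doesn't work everywhere, so first compare thawed, diluted cue with your usual cue and water. If it fails, twelve donors would let you pool two fresh per morning.
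3. Close out housing as animals finish, and ask whether doing your own feeding lowers the rate.

Including quarantine, the stay falls from about seven weeks to under four, and room bookings drop by 70%. Purchase and quarantine costs fall only modestly, so use your last invoice to estimate the saving. If space is tight, alternate two arenas, acclimating in one while testing in the other.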